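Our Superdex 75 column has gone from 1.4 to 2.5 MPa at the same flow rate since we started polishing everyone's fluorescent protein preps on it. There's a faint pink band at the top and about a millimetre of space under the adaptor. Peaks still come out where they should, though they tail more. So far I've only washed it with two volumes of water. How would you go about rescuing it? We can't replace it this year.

Most likely, protein and debris have fouled the top filter and the first few millimetres of resin, and the pressure has compressed the bed slightly. Water won't shift that, but with peaks still in position, the chances of rescue are good.

First, run the system with the column bypassed. If the pressure is unusually high, change the inline filter and check the tubing. Otherwise, work through these steps, rechecking pressure in the same buffer and at the same temperature:

- Wash with one column volume of 0.5 M NaOH at about a quarter of your usual flow, reversed if the manual allows, and straight to waste. Follow promptly with two volumes of water, then buffer until the pH is back to normal. Judge by pressure, since alkali can remove the colour without removing the protein.
- If pressure stays high, replace the top filter, which is a cheap part.
- For stubborn deposits, try half a volume of 6 M guanidinium chloride, or 30% isopropanol for lipids, with water between them. Both raise the pressure, so go slowly. The next option is 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight at room temperature, followed by another NaOH wash.

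Once it's clean, equilibrate in the forward direction and lower the adaptor onto the bed without trapping air, as that gap alone could explain the tailing. Inject 1 to 2% acetone at about 0.5% of the column volume and compare plate count and asymmetry with the specification.

If it's still poor, remove the top 2 to 3 mm of resin and reseat the adaptor, which costs very little resolution. Repacking is the last resort.

Afterwards, have everyone spin samples at 16,000 g or more for ten minutes just before loading, and clean with NaOH every 10 to 20 runs.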